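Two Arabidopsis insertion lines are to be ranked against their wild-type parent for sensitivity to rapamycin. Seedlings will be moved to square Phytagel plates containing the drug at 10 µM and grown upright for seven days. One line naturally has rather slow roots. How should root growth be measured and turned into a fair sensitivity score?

A root's total extension is the sum of what it adds each day. Let C(d) be a line's growth on solvent on day d, and T(d) its growth on the drug. The ratio r(d) = T(d)/C(d) allows for both the line's natural speed and its age.

Since T(d) = r(d)C(d), the ratio of totals is

R = Σ r(d)C(d) / Σ C(d).

Thus R averages the daily ratios, weighted by control growth. If r is constant, R loses nothing. But in wild type under this treatment, inhibition vanishes after one or two days. At least five of the seven terms then have r near 1, pulling R towards 1 despite a real early effect.

It follows that we need the separate terms. Mark tips at transfer and each day, scan, and calculate r(d) for all three genotypes, with DMSO matched across plates. Totals serve when inhibition persists. When it fades, establish whether the dip is deep and reproducible enough to separate the lines. If so, try summing over the same early days for every genotype, and present that ranking as one of early response.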